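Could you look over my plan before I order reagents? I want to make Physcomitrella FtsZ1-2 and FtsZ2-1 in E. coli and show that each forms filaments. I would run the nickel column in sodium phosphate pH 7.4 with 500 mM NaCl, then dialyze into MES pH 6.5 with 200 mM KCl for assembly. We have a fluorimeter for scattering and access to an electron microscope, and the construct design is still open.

What stands out is the pairing of these two moss proteins with salty, neutral-to-acidic buffers. Purified from E. coli, both aggregate under those conditions, and sodium also inhibits their activity. Order glycine, KCl and KOH, and proceed as follows.

1. Delete the predicted targeting peptides, which are the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1. Put a cleavable His₆-SUMO tag on each N terminus.

2. Express by autoinduction at 22–25 °C. Both proteins can form inclusion bodies, so work from the cleared lysate.

3. Base your purification buffers on 25–50 mM glycine, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, brought to pH 9.5–10.5 with KOH. This is the change that matters most.

4. Capture on nickel and cleave the tag at pH 9.5. Include 0.5 mM GDP during cleavage, since it stabilizes the proteins, as glycerol does. Separate the cleaved protein from the tag.

5. Try two final buffers for each protein, pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Keep the one that leaves more in solution.

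6. Bring the tag-free protein to 7.5 µM in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C. Add 2–5 mM GTP and record scattering at 350 nm. Either protein alone shows a lag, so keep recording through a flat start.

7. Prepare negative-stain grids with and without GTP. Aggregates scatter light too, so your evidence is filaments that appear only with GTP.

These conditions give filaments of both proteins, although they have not been shown to be the best possible. Before adopting any other buffer or construct, spin a nucleotide-free aliquot and measure how much remains dissolved. For this project, cancel the MES dialysis and assemble at pH 10.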